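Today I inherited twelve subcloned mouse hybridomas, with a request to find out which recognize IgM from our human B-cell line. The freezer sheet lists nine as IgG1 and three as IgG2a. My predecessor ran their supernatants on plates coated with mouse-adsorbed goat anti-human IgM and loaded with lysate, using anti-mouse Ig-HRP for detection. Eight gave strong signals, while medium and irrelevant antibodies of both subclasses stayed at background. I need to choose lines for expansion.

The isotypes are what matter here: all twelve lines are subcloned IgG secretors. With a fresh fusion, I would be wary of this sandwich. Anti-human IgM serum can keep its reactivity toward mouse IgM through adsorption, and a broad anti-mouse conjugate then reports IgM secretors whether or not they recognize the antigen. In that case I would add protein G-HRP detection on an F(ab')2 coat.

These lines supply no mouse IgM for the coat to catch, however. The irrelevant antibodies match the subclasses I actually have, and their low readings show that the assembled assay does not simply retain mouse IgG. A second detector would have no IgM signal to remove, so I can read the existing plates at face value.

I will expand the eight positive lines and freeze stocks. Routine characterization comes next, with a titration on purified human IgM and staining of IgM-positive and IgM-negative cells, since a lysate can bring other proteins onto the plate along with the antigen. The screening protocol can stay as it is.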